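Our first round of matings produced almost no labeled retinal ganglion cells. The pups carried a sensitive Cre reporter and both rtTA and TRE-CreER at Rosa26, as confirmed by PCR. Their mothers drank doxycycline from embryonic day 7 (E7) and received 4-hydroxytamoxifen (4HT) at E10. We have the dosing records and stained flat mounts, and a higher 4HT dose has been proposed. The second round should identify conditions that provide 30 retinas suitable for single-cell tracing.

**Primary change.** We will advance doxycycline to E3 after the plug, at 1 mg/mL in water through E11. Unless activated around E2–E4, the Tet promoter can lose inducibility, probably through epigenetic silencing. Increasing 4HT would then accomplish little, because there is almost no CreER to activate.

**Groups.** We will titrate one intraperitoneal 4HT injection at E10 on this fixed schedule. Controls will receive either doxycycline alone or doxycycline from conception plus 4HT. Because the window is approximate, we will retain an E7 group at a matched 4HT dose to test our explanation.

**Analysis.** Retinas will be recorded as blank, sparse (1–50 cells) or denser. Patches will be noted without being treated as single recombination events. The regimen with the largest traceable fraction, p, will go forward, and we will harvest at least 30/p retinas from several litters.

**Contingencies.** Scattered blanks are expected. Uniform blanks will prompt an audit of start dates before any dose increase. Labeling without 4HT will prompt a lower doxycycline concentration or an E4 start.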